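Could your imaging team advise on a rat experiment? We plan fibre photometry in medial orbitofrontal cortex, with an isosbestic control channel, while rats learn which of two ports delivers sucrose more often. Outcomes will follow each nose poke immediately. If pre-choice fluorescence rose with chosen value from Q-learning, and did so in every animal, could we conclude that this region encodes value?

Movement artefacts would be most people's first concern, but your control channel addresses those. Our hesitation is over something the analysis assumes and never estimates, namely that no other variable drives the signal as learning advances. Errors in such assumptions end up in the fitted numbers. When an evolutionary tree is dated with its root fixed in the wrong place, the branch durations are forced out of true, even with the right mutation model.

Your fixed root is a zero effect of confidence, and your adjustable branch is the value slope. In human ventromedial prefrontal cortex, confidence rises with chosen value and can inflate its apparent effect. We suspect the same risk in rats, and it would recur in every animal. You could conclude that activity correlates with value, but not that it encodes it.

To distinguish them, obtain a confidence report on every trial. Delay outcomes and add a post-choice wager, checking that it predicts accuracy and isn't merely reward expectation. Z-score this measure and chosen value within rat and session, and enter both in one unorthogonalised regression. Compare the coefficients, and claim value coding beyond confidence only if its term survives.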